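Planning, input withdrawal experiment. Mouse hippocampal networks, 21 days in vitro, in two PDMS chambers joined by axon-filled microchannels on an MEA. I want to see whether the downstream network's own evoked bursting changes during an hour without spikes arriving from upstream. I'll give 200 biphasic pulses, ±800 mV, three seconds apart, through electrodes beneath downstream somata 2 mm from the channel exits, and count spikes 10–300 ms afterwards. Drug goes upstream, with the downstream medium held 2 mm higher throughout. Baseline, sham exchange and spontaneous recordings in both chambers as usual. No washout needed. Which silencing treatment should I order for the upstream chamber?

I need to stop spikes leaving the upstream chamber, which is a stricter requirement than stopping its bursts. Glutamate receptor blockers would leave intrinsically active cells firing. Muscimol would quiet the somata, but my pulses could still send spikes backwards along upstream axons and out again through collaterals. Tetrodotoxin closes both routes, and the sodium channels carrying hippocampal spikes at this age are sensitive to it. Slow recovery costs me nothing without a washout.

Could it reach the network I am measuring? Even a small leak would depress evoked bursting and resemble input withdrawal. But the 2 mm head gives about 20 pascals, driving medium towards the drug, and in channels this narrow and long, that flow should overwhelm diffusion the other way. Axons add resistance, so the head should last the hour with negligible upstream dilution. Tetrodotoxin is also charged and very polar, so I don't expect the PDMS to soak it up or pass it across.

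Unlike bath application, this leaves the distal parts of upstream axons excitable in drug-free medium. Some may reach my electrodes even 2 mm from the exits, and their terminals could release transmitter when I stimulate. However, they can be recruited at baseline too, and they remain attached to living somata. I am asking about losing spikes that arrive from upstream, so local recruitment doesn't spoil the comparison. Losing reverberation through the upstream network within my 10–300 ms window is part of that withdrawal.

The probing itself takes ten minutes per block, and responses can adapt at one pulse every three seconds. The baseline and sham exchange already cover that, while the spontaneous recordings will show whether upstream firing has stopped. None of this gives me a reason to use anything more elaborate.

I'll order tetrodotoxin citrate, use it at 1 µM in the upstream chamber, and run the experiment as written. I'm confident it is the right treatment for this question.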